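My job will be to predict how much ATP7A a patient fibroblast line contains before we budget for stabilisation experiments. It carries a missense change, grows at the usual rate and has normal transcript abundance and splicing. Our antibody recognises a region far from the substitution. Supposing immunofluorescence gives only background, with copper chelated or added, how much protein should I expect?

One might fear that the mutation destroys the epitope, but the antibody binds elsewhere.

What bothers me is inferring quantity from a signal that also depends on something else. Real positives drop out whenever they miss that other condition. Bacteria that escape dependence on a cell-wall supplement are undercounted on ordinary agar, probably because fragile escapees burst before making colonies.

My equivalent of making a colony is accumulating in the trans-Golgi network. Endogenous ATP7A is barely visible otherwise, so I would underestimate it and might pay to stabilise an already stable protein.

With normal RNA, my provisional expectation is a normal amount, dispersed. That preference comes from experience with only a few ATP7A lines, so I need a measurement. I'll run a Western blot beside healthy and ATP7A-deleted fibroblasts. A normal band means failed Golgi localisation. Only a reduced band would justify pursuing instability.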